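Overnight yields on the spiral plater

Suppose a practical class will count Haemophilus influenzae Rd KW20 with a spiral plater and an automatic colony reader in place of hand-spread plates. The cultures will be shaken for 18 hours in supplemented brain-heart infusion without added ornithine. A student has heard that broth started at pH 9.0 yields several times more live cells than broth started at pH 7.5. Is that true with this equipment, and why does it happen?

Yes. The alkaline start gives approximately four times the viable count at 18 hours. The difference lies in the culture itself, so spiral plating reveals it just as hand spreading does. A spectrophotometer is no substitute for either, because dead cells also scatter light.

Rd KW20 is able to grow from pH 9.0, and it lowers the pH of its broth during the night. In all likelihood the additional base takes up acidic waste and leaves fewer cells dying before harvest, with delayed or prolonged growth as the less favoured explanation. Measuring pH and viable counts in early stationary phase as well as at harvest helps to distinguish better survival from later growth.

To prepare the medium, titrate sterile, cooled broth with 1 M NaOH, filter-sterilize it, and add 10 µg/ml hemin and 2 µg/ml NAD immediately before inoculation, as NAD is unstable in alkali. Dilute the harvested samples enough to keep the higher count within the reader's range. For a high live yield, the class should begin its cultures at pH 9.0.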